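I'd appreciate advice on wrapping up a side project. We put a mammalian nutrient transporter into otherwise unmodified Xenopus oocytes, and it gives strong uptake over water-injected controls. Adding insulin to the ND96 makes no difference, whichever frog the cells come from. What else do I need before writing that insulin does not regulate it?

You need a repeat without external potassium, assuming your transporter can work that way. ND96 has only 2 mM, but that can reproducibly bury a severalfold effect of the frog's insulin receptor.

Swap the KCl for equal NaCl throughout hormone exposure and uptake, and run your old conditions beside it, each with vehicle and water-injected groups. Give the net increase as well as the ratio, since resting uptake may change too. Accept a negative only if phospho-Akt rises. A positive shows that regulation is possible, without establishing its size in vivo.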